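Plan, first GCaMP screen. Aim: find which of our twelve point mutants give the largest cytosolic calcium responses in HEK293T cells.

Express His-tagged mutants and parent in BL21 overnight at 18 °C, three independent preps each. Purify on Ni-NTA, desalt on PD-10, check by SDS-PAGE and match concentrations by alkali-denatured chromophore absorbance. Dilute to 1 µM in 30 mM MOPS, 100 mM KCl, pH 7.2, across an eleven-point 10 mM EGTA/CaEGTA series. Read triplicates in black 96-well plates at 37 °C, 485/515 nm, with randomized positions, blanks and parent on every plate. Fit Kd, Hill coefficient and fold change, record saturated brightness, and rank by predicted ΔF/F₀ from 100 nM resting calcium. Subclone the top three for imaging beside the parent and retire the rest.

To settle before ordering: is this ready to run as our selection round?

The decision here is which mutants to retire, so we need to ask how well the plate ranking will carry over to HEK293T cytosol. As biochemistry, the design looks sound. Ten millimolar EGTA easily buffers 1 µM sensor, desalting removes imidazole, and chromophore matching corrects for differences in mature protein. EGTA affinity depends on pH and temperature, but with free calcium calculated for 37 °C and the parent on every plate, that is unlikely to scramble the order.

Now let's look at what we calculate. Predicted ΔF/F₀ divides by fluorescence at an assumed 100 nM calcium, and GCaMP responds steeply. With a Hill coefficient of roughly three, a twofold difference in resting calcium can change the calcium-dependent part of the baseline up to eightfold. The peak matters too, since a small transient favors high affinity while a large one favors a dim baseline and wide range. Cytosolic magnesium, crowding and binding partners can also shift each mutant's curve differently, so the parent cannot correct for them.

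Then there is what purification hides. Expression at 18 °C is forgiving of poor folding, and matching chromophore concentrations deliberately removes differences in maturation. Reading the finished protein at 37 °C doesn't test whether it folds at that temperature. A mutant could look excellent in the plate yet barely rise above background in cells. Equilibrium titrations also miss slow kinetics, although that matters less for long HEK293T responses.

Would imaging the top three catch this? It would expose false winners, but it could never recover a better cellular sensor that ranked fifth. That trade might be sensible with hundreds of variants, but with twelve we save only nine subclonings while making thirty-nine protein preparations.

I'm fairly confident that the planned cut carries a real risk of discarding our best mutant. We should make one change: image all twelve beside the parent in HEK293T cells at 37 °C under the same calcium stimulus, and select on those responses. The titrations can then explain the differences.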